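A mouse muscle stretched in buffer with glucose and amino acids switches on its growth signals, yet may make no detectable extra protein. In complete culture medium it does both. The buffer possibly lacks a nutrient, though nobody knows which.

Fibroblasts offer a similar warning. Lowering their glucose so that it cannot dilute a labelled sugar reportedly puts less label into their lipids, probably because synthesis slows. In both cases, a leaner bath keeps cells alive while restricting the very activity being measured.

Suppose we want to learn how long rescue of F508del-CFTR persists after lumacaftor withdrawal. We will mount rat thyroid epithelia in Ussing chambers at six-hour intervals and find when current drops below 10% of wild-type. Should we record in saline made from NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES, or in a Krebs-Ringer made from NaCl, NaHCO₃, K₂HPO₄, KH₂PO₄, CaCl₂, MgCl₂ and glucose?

Both recipes provide fuel, but cells that lack a supporting ingredient can underperform however well they are fuelled. The first saline corresponds to the muscle's simple buffer, and rescued current to protein synthesis. Here, however, the ingredient is known to be phosphate, and it acts within minutes, probably by helping the mutant channel open. Without it, current would fall below our threshold too soon, making rescue seem short-lived.

Choose the Krebs-Ringer. Phosphate-free solution lowers lumacaftor-rescued current roughly fourfold in these cells while sparing wild-type, so percentages retain the error. Use 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in both baths, at pH 7.4 and 37°C. Make any chloride gradient with sodium gluconate, because phosphate helps only when apical sodium is present.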